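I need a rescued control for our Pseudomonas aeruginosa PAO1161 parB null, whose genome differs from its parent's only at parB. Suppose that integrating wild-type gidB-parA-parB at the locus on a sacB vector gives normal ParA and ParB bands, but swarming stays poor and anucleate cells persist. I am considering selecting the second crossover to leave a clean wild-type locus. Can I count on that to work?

Yes. Restoring the locus corrects both motility and segregation, and your strain has no other mutation to interfere. Stopping at the integrant can leave both defective despite a normal blot, although that rests on one unquantified observation and the cause is unknown.

Counterselect on sucrose, then use PCR and sequencing to find wild-type clones, since excision can also leave the null allele. Score swimming, swarming and anucleate cells in parent, null, integrant and revertant, matching medium and growth phase. Use the verified revertant as your rescued control.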